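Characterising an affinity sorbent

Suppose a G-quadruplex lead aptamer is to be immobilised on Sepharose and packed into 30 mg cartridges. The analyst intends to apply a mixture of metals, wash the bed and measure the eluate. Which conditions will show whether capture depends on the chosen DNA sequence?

Most people first try a dilute buffer or a sensor's saline. Yet control DNA retains lead in dilute HEPES, MES or NaCl, and even in some salines that reject cadmium and cobalt. Instead, condition, load and wash in 5 mM MgCl₂ alone, pH 6.0, at 4 °C, using five 1 mL washes. Elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, each held for seven minutes. Copper elutes too. Attribute capture to the sequence only when, in the actual sample, other competitors wash out and control DNA returns little lead.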